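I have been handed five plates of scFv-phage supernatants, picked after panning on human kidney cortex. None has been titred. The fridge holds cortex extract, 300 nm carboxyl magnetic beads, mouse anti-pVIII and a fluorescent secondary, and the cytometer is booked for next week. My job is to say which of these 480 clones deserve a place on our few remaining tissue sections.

My instinct is to wash before staining. But yields will differ between wells, and some phage always stick, so I could end up selecting good producers.

I'll therefore add anti-pVIII while the free phage are still there. They probably soak up spare antibody, leaving less for stuck phage. That explanation is untested, and the evidence covers one system, so first I'll run scFv-free phage at 10^8 to 10^10/mL with and without the early wash, and keep whichever gives flatter, steadier background. A known binder will tell me whether positives stay visible.

Assuming that goes well, I'll use covalently coated beads, checked with antibodies against known cortex proteins. Each well gets 40 µL of beads (about 200 ng protein) and 100 µL of supernatant overnight at 4°C. Anti-pVIII goes straight in at 1 µg/mL for an hour, shaking at room temperature. Only then do I pellet, wash once in PBS and add secondary at about 4 µg/mL.

I'll read geometric means from 10,000 events and provisionally shortlist anything reaching twice the control average.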